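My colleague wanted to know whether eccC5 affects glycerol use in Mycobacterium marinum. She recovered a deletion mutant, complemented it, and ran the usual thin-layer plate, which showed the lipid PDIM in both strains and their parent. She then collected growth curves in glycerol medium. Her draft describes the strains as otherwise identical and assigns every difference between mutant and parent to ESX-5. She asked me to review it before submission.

The claim that the strains are otherwise identical needs another experiment. Cells normally require eccC5, but can do without it if their outer membrane leaks. Her knockout procedure could therefore have selected an unrelated defect, including one that leaves PDIM intact. How often that happens is unknown, so she should test her own stocks.

I recommended soft-agar lawns of the exact parent, knockout and complement, at least in triplicate, ideally beside a leaky MspA-expressing control. Each gets a disc with 200 µg ampicillin plus 25 µg clavulanic acid to inhibit beta-lactamase. Both compounds must cross the outer membrane to act. When the lawns close, she should compare clearing areas, π × (diameter/2)², against replicate variation and the control.

The complement is the decisive strain because it keeps the knockout's background. If both are hypersensitive, although complementation has restored PE_PGRS secretion, a secondary defect is likely. Her draft could then credit eccC5 only with growth changes that complementation reverses, and only in that leaky background. If both resemble the parent, they pass, though she should reconfirm the deletion.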